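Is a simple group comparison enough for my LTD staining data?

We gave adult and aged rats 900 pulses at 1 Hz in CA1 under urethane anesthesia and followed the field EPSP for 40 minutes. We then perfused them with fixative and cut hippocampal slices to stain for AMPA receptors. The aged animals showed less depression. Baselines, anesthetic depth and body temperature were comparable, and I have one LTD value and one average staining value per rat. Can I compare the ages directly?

Yes, you can. There is a known trap in work that combines aging, slices and 1 Hz stimulation, but it depends on the order of events.

It arises when living slices are cut first and stimulated afterward. Their ability to express LTD develops over hours, more slowly in old tissue, so groups tested equally early may differ even though they would end up alike. In that situation, you would start trains roughly 5–7 hours after dissection and check that LTD had stopped rising at both ages.

You induced and measured LTD in the intact brain, and you only cut the tissue once it was fixed. There was no period of slice recovery that could have influenced the response, so you need no waiting window or covariate for time since slicing.

Calculate each animal's depression as 100 × (1 − average slope over minutes 30–40 / average baseline slope). Compare the ages using Welch's t-test, and show the individual rats and the confidence interval. Treat the staining values the same way. If the interval supports it, report that aged rats had less LTD with this protocol under urethane.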